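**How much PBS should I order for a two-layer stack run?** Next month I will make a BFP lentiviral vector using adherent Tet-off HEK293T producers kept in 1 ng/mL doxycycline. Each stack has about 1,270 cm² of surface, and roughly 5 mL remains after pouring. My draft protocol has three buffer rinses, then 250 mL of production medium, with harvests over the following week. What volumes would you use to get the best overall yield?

**Best answer:** You need no PBS for induction. Leave out all three rinses, and do not substitute rinses with medium. Washing these producers tends to cost total vector and make runs less reproducible, most likely because the cells barely hold on and everyone pours differently.

Your refill already deals with the doxycycline. Multiply the starting level by leftover volume over final volume: 1 × 5 / 255 is about 0.02 ng/mL, not counting what the cells retain. Another change a day later takes it lower still.

Tip out the growth medium carefully, promptly run in your 250 mL of warm, doxycycline-free complete medium at a slow rate, and even out the two layers. Replace it after one day, discarding the spent medium. From day two, harvest and refeed daily until a lot of cells are lifting.

Score the run by totaling titer × volume and dividing by area, since washed cultures can look excellent early and then fade. This advice rests on limited data, so if induction is slow with the layer intact, test both ways in replicate stacks.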